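## Palmitate splits ether PE from ether PC

When cells receive extra fatty acid during a labeling assay, two lipid classes from the same pathway can give different answers. In wild-type HeLa cells labeled with 1-heptadecanol to measure ether lipid synthesis, palmitate lowers labeled ether phosphatidylcholine (PC) markedly but ether phosphatidylethanolamine (PE) only slightly. In HeLa cells whose synthesis is reduced by loss of the peroxisomal beta-oxidation enzyme HSD17B4, palmitate restores labeled ether PE almost fully and leaves labeled ether PC unchanged.

Reading PC alone therefore misses the PE rescue and suggests strong inhibition of the whole pathway in wild type. Summing the classes blurs both responses. The falling wild-type signal also narrows the PC gap without any rise in the mutant's PC.

## Possible reasons

The cause is unknown. Palmitate raises palmitoyl-containing non-ether PC while hardly changing the corresponding PE, and this extra PC may displace other PC species in wild type. Palmitate-derived hexadecanol could also compete with the label, although that should affect both classes. Either way, less labeled PC need not mean less total ether lipid synthesis.

## Reading the classes separately

A workable approach is to label for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate, and measure PE(O-39:7) and PC(O-37:4) by LC-MS. Normalize each to an internal standard of its class and to protein, then subtract its abundance in vehicle-treated cultures without heptadecanol. Compare the supplemented mutant with its own unsupplemented level and with both unsupplemented and supplemented wild type.

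PE reveals the rescue, but it isn't established as the better measure of total synthesis, and unchanged PC could reflect a real remaining deficit.

To check whether marker choice matters, label wild-type cells with and without your supplement and compare the two markers' fold changes. A difference beyond replicate scatter means that one cannot stand in for the other.

## Where to expect the split

The pattern isn't established for other cell types, fatty acids, doses or times, and it does not apply to every beta-oxidation defect. Palmitate rescues neither class in cells lacking both peroxisomal transporters ABCD1 and ABCD3, and it appears to raise both in ABCD3/ACOX1 double knockouts expressing an ABCD transgene.

Without added fatty acid, either marker detects the synthesis defect in AGPS, PEX7 or HSD17B4 knockout HeLa cells. However, re-expressing ABCD3 in ABCD3/ACOX1 knockouts restores PE more than PC even without palmitate.

Whenever you add fatty acid or test a rescue, report both classes separately by default. If only PE recovers, call it a rescue of ether PE, and do not infer failed rescue or pathway inhibition from PC alone.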